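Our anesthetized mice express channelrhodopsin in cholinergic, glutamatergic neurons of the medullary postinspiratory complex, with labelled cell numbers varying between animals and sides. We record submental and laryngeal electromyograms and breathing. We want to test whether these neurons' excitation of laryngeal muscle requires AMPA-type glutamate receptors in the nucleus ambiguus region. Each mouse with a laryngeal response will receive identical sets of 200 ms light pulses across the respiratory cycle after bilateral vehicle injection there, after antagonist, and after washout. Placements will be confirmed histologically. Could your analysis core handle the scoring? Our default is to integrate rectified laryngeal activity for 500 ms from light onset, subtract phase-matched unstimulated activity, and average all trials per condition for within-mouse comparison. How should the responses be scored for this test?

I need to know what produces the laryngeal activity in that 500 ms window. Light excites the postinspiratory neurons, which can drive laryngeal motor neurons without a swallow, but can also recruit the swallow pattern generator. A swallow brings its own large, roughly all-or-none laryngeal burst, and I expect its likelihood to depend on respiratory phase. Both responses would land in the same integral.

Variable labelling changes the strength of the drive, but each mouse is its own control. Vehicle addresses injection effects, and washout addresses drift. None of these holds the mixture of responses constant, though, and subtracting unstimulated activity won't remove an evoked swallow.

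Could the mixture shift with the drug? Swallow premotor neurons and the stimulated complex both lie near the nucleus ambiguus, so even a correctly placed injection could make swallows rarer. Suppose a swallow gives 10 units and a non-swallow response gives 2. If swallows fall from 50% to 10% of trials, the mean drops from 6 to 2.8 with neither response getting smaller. I should ask whether that fall would give a wrong answer to the question actually posed. In my example, blocking AMPA receptors around the nucleus ambiguus has made identical stimulation less than half as effective at exciting laryngeal muscle. That is a real effect of the kind being tested. The hypothesis names a region and a muscle, without specifying a direct synapse on motor neurons or a particular behaviour. Likewise, if large bursts persisted, the average would correctly tell me that much of the excitation survives the block.

So I don't need to name each event to score it. How far the drug spreads limits how precisely the receptors can be located, but relabelling trials would not establish that, and the injection sites are already being confirmed histologically. Each animal also keeps the same labelled neurons throughout, so any peculiarity due to its expression is present under vehicle too.

We can take on the scoring as proposed, using the rectified 500 ms integral minus phase-matched unstimulated activity, averaged over every trial. I will compare vehicle, antagonist and washout within each mouse and report how much of the evoked activity is reversibly lost.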